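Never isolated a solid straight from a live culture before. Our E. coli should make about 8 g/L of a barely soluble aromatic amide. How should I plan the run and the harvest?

Plan to let the amide precipitate unseeded and filter the broth fresh, with solvent extraction as your backup. Seeding limits supersaturation but can make the broth clog the filter, possibly by spreading growth over many small particles. This may vary by product, so if unseeded broth filters badly, compare it with 0.1 to 0.2 g/L of seed on filtration time and recovery.

First measure solubility in spent medium and a few hot and cold solvents, which tells you what you'll lose and how to recrystallize. Use a defined medium and minimal antifoam, and try a flask before the fermenter. Feed any precursor gradually and stir no harder than oxygen demand requires. Dissolved product may overshoot severalfold and respiration dip for a few hours. Slow the feed if the dip persists and precursor accumulates, or harvest if it's late in the run. Solids distort OD readings and disappear from spun samples, so measure titre by dissolving whole broth in ten volumes of methanol or DMSO.

Harvest promptly, since lysis makes broth viscous. Try a sample on 16 to 40 µm sintered glass, which passes cells that would block paper. If it clogs, cool slowly to 4 to 10 °C, settle for an hour or two, or spin briefly at 100 to 200 g, and decant the cells before filtering. Wash twice with cold water. Recrystallize from aqueous ethanol or your best solvent, filtering hot to remove debris.

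If the crystals are too fine or sit inside cells, pellet everything and extract with warm ethanol. Either way, recover the crust from the vessel, keep every fraction until the mass balance closes, and treat crude solid and washes as live culture.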